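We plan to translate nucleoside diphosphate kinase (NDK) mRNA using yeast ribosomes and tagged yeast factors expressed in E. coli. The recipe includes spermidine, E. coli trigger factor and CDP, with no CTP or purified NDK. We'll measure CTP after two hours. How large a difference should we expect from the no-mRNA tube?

Best answer: You're adding a function to ingredients that might already possess it, which lifts the control and narrows the gap. Protein digests in bacterial medium can deliver iron, for instance, so a real iron carrier seems to offer little.

Host NDK could do that to you, making a working message look ineffective. I can't predict the size in a yeast system. Test each component for ATP production from ADP and CTP, alongside a no-CTP control.

E. coli trigger factor can carry high NDK activity that resists stringent repurification, and you don't need it, so omit it. Purify the other factors through two stringent affinity columns. E. coli ribosomes are washed twice with 0.33 M KCl and 1% Triton X-100; check that yours tolerate this, and allow for lower yield.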